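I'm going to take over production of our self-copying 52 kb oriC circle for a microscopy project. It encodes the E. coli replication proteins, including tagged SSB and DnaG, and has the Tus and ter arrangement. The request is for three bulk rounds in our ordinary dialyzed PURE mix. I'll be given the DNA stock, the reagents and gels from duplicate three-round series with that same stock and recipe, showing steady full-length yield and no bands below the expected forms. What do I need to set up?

Above all, I should keep the stock, recipe and number of rounds exactly as they are on those gels. Circles of this size can accumulate smaller byproducts after about two bulk transfers, and for an untested series I would put 8% dextran on both sides of the membrane. But the gels already cover this DNA, in this mix, through the last round I need, and they are clean. Dextran is optional here, and another comparison would answer nothing new. I'll use the ordinary mix.

For each round, I need 10 µl of PURE reaction in replication-compatible buffer, with the circle at 50 pM. T7 RNA polymerase goes in at 7.5 nM, along with RNase inhibitor and chaperones. I also need the usual enzymes for limiting aberrant products: 60 nM RecG, 0.5 U/µl RecJ, and 200, 60 and 50 mU/µl of exonucleases I, III and V, in that order. The circle already copies itself well, so I have no reason to adjust its expression.

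I'll set the reaction against 150 µl of tRNA-free reaction buffer, using a 6–8 kDa membrane. It then shakes at 500 rpm for nine hours at 37°C, which means planning on one round a day.

The routine gel tells me how much to transfer. I'll dilute an aliquot fivefold into replication buffer containing the supercoiling and repair enzymes and 0.2 mg/ml RNase A, and leave it for 15 minutes at 37°C. Then I'll run it on 0.5% agarose next to a dilution series and read off the full-length supercoiled band. That same gel provides the normal monitoring of each round, and a little linear DNA or material in the well is nothing unusual.

From that reading, I'll dilute the unpurified reaction to 50 pM in fresh mix. After round three, I'll total the three values of log2(supercoiled output/input) and send the product for its standard sequencing. I can book the shaker and start with the recipe as written.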